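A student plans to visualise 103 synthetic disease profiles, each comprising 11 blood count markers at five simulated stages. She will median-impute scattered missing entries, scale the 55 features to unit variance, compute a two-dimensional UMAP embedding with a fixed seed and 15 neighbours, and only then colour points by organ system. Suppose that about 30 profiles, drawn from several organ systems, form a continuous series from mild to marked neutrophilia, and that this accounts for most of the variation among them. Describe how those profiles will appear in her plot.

UMAP links each profile to its nearest neighbours in the scaled feature space, then arranges the points in two dimensions so that strongly linked profiles stay close. It uses only the 55 numerical features. The organ system labels are added afterwards and have no influence on position.

Among these 30 or so profiles, the main difference is the degree of neutrophilia. Mild cases will therefore link mostly to other mild cases, moderate cases to those on either side, and marked cases to other marked cases. These overlapping neighbourhoods form a chain. UMAP can break a continuum into apparent clusters when sampling has gaps or the neighbourhood is very small, but here the series is continuous and 15 neighbours span about half of it, so the chain should hold together well. Scaling to unit variance should preserve the pattern, because neutrophil counts and related markers such as total white cell count change together across several stages. A few median-imputed entries will only nudge individual points.

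The profiles should thus appear as an elongated band or curved arc, running in approximate order from mild neutrophilia at one end to marked neutrophilia at the other. Once coloured, the band will contain a mixture of organ systems, since diseases with similar blood counts sit together whichever organ they affect. The mild end will probably lie towards any profiles with near-normal counts, although whether it joins them depends on the rest of the dataset.

The band's orientation and curvature have no biological meaning, and distance along it is not a calibrated measure of severity. The fixed seed simply makes that particular layout reproducible. Recolouring the same points by mean neutrophil count should reveal a fairly smooth gradient from end to end, showing that a shared blood response is what brings these different diseases together.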